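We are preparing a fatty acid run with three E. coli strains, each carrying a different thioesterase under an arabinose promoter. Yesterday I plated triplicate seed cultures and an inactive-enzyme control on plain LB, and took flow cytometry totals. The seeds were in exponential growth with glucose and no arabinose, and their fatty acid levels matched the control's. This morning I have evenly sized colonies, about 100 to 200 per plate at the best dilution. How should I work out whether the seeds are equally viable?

A morning colony count equals the eventual count times the proportion of colonies that have become visible. When cells are stressed by making a product, that proportion can be low and differ among strains, with new colonies arriving for around five days. Such samples have to be recounted to a plateau.

Your seeds, however, were uninduced and growing exponentially, with no excess fatty acid. The product stress that causes those delays was absent, and the even colony sizes fit with that. Go ahead with an ordinary overnight count.

1. For each culture, count the plates at the dilution you identified. They fall comfortably within the usual range of 30–300 colonies.
2. Work out CFU/mL as colonies / (mL plated × dilution), entering the dilution as a fraction. For example, 150 colonies from 0.1 mL of a 10⁻⁵ dilution would mean 1.5 × 10⁸ CFU/mL.
3. Divide each value by the flow cytometry total for the same sample. The resulting culturable fraction keeps a denser seed from looking healthier merely because it holds more cells.
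4. Check that the control comes out close to one CFU per cell. If it is far off, review your dilutions, spreading and cytometer gating before interpreting the others.
5. Give the mean and spread of the three independent cultures for each strain, and compare differences between strains with that spread. If all are near the control, treat the seeds as comparably viable and begin the run.

You can finish this analysis today and discard the plates. The conclusion applies to the seeds, so any later comparison of induced, producing cultures will need its own counting endpoint.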